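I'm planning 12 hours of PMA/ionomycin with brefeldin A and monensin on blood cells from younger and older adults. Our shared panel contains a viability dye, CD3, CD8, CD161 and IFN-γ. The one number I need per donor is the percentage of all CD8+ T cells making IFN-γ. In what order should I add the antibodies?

You will be reading markers after a treatment strong enough to alter them, which can send responding cells into the wrong gate. CD161 is one such marker. This stimulation lowers its surface level, apparently by internalization, so people counting CD161+ producers add clone DX12 after permeabilization.

For that loss to bias a result, however, CD161 must help define the numerator or denominator. It defines neither of yours. A CD8+ cell making IFN-γ counts exactly the same whether it keeps its CD161 or loses it.

Use the ordinary order. Apply the viability dye, surface-stain CD3, CD8 and CD161, then fix and permeabilize. Stain IFN-γ for 30 minutes at 4°C, wash twice and acquire.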